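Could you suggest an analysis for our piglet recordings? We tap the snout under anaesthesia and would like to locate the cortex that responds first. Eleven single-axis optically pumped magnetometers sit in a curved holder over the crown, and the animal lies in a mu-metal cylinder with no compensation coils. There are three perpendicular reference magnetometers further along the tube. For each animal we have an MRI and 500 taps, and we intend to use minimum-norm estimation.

Apply first-order homogeneous field correction after reference regression, and let a comparison of signal-to-noise ratios decide whether it stays. Regression alone can leave enough nearly uniform interference in your cylinder to misplace the source. The correction may cost half your sensor amplitude while removing proportionally more noise.

Filter, discard faulty channels and regress out the references. With the n sensors' unit orientations as the rows of N, form M = I − N pinv(N). Multiply both data and lead field by M, then epoch, estimate covariances and invert at rank n − 3, which is eight if every sensor survives.

Process the same taps without M too. In each version, divide the absolute difference between peak and baseline means by the baseline standard deviation, at sensors and sources. Retain the correction if this ratio rises across animals and the maximum sits plausibly in somatosensory cortex, where lead-field norms must also be adequate.

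A benefit in piglets is not established, and nearly parallel sensors covering one field lobe could lose too much. Smaller traces alone, however, cannot tell you that.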